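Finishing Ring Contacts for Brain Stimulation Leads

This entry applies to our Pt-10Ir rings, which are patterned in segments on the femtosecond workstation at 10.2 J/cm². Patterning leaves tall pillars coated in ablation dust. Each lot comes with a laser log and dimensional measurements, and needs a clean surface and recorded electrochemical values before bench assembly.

1. Do not sonicate. Sixty seconds in ethanol can tear away 5–10 µm structures, reducing capacitance and stored charge on rings that still pass visual inspection.

2. Secure the ring and apply CO₂ snow at the laser spot, about 30° to the stage. This gives comparable stability and usually better performance.

3. Set distance and duration using matched before-and-after views at 1,000×, 5,000× and 20,000×. Use the least spray that clears the dust, because snow also removes fragments up to 2–4 µm.

4. Qualify spraying both after and during lasing, on separate rings. The latter may perform better here but attenuates the beam, so measure transmitted energy.

5. Expose loose material by cycling at least three rings per condition, uncleaned included. Use 45 cycles, 50 mV/s, −0.6 to 0.8 V against Ag/AgCl, and phosphate-buffered saline.

6. Require much less visible change than in uncleaned rings. Compare micrographs directly, since deep relief defeats reliable height reconstruction.

7. Select among passing conditions by full-cycle ∫|I|dt and Randles capacitance, both per geometric area, because 1 kHz impedance hardly distinguishes treatments. Passing demonstrates only short-term stability in saline.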